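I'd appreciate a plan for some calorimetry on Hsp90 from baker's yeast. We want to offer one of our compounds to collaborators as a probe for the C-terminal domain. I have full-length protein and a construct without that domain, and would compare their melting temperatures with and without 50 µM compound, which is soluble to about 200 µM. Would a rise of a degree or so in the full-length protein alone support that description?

It would not be sufficient. In a different chaperone, human Hsp70, the detergent CHAPS causes just such a rise and loses it on truncation. Results are mixed across labs and the effect isn't established for Hsp90, so include CHAPS and see what it does to yours.

First, melt both constructs in triplicate with vehicle, compound, CHAPS at your 50 µM, and radicicol as a known ligand. Keep buffer and DMSO identical, and calculate shifts against each construct's own vehicle. A CHAPS match leaves the site undecided, though the compound may still be useful. No shift, or a downward one, keeps the C-terminal domain in contention.

Second, whichever you see, run surface plasmon resonance on both constructs with twofold dilutions from 200 µM, using radicicol to verify the surfaces. Look for a plateau no greater than immobilized response × compound mass ÷ protein mass.

Call it a C-terminal probe if that saturable binding requires the domain, or if a structure locates it there. Failing that, send it out labeled "binding site undetermined".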